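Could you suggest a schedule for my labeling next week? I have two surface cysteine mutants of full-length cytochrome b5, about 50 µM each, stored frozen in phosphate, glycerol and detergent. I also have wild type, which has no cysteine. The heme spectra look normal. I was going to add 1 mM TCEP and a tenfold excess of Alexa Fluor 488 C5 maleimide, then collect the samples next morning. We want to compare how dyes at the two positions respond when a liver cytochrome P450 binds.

Reduce with 10 mM DTT, confirm monomer on a nonreducing gel before adding any dye, and cut the labeling to two hours. Surface cysteine mutants of b5 can be largely disulfide dimer, and TCEP can leave that dimer intact. Your overnight reaction could then label lysines and the amino terminus. You might even get a P450 response that unlabeled b5 reverses, with no hint that the dye is misplaced.

**On day one,** give an aliquot of each mutant 10 mM DTT for 30 minutes at room temperature. Run it next to untreated protein, leaving reductant out of the sample buffer, and look for a band at double the monomer mass. If that survives, try other concentrations and times. Nobody knows why TCEP can fail or how widely, so test it too if you like, but use it only if it clears the band.

**On day two,** reduce your stocks by the treatment that gave essentially complete conversion. Desalt thoroughly, as leftover DTT will take up the maleimide. Add a fivefold molar excess of dye at once, before the thiols pair again, and leave it for two hours at room temperature near pH 7.4. Then remove unreacted dye. Carry wild type through everything, expecting it to pick up almost nothing.

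**That afternoon,** subtract the heme contribution from the absorbance at 493 nm and divide by 72,000 M⁻¹ cm⁻¹ times the path length. You want roughly one dye per b5. A shortfall should send you back to the reduction and desalting, so resist adding dye or time. If you see fluorescent dimer that DTT splits, the dye is somewhere other than the cysteine.

**Before the P450 experiments,** have both products digested with trypsin and analyzed by tandem MS. Ask for +698.099 Da and the hydrolyzed form at +716.110 Da as variable modifications of cysteine, lysine and the amino terminus. Intact mass cannot distinguish these sites. Go ahead when the cysteine alone is labeled.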